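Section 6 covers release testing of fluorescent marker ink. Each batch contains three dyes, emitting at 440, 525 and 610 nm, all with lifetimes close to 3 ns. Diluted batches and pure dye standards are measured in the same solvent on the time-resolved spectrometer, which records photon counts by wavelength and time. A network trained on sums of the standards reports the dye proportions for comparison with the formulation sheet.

A result obtained by hastily levelling every channel's decay would misstate the proportions. That treatment is for dyes with similar spectra and distinct lifetimes, where networks learn fragile spectral details. These dyes have well-separated colours and matching lifetimes, so ordinary scaling applies.

1. Sum background-subtracted standards per unit concentration, at matched exposure, so that labels represent concentration fractions.
2. Divide every matrix, synthetic or measured, by its overall maximum, because this preserves the identifying spectra.
3. Train, then verify against weighed blends, because sums alone cannot establish real accuracy.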